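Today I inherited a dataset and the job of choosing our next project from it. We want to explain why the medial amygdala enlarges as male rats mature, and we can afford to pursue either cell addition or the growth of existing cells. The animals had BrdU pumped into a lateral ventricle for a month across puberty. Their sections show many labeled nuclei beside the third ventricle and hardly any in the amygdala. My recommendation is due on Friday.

It is tempting to drop cell addition, but would these slides look any different if the amygdala were gaining plenty of cells? Probably not. Ventricular BrdU appears to label mainly progenitors near the ventricles, and a month of pumping does not seem to overcome that. The strong midline staining tells me only that the pump and antibody worked.

I cannot choose between the projects yet. Support for limited reach is qualitative, with no known distance cutoff, so I will test our region directly. A new cohort will get intraperitoneal BrdU once daily over the same ages, at the lowest dose within 50–200 mg/kg that gives dependable counts and normal growth. If amygdala labeling appears, cell addition remains a candidate, although injections give only relative counts.

Any follow-up using AraC needs its own budgeted check, because that drug may fall short too. With BrdU injected in both groups, I would compute 1 − (mean AraC count ÷ mean vehicle count) in the amygdala and a periventricular nucleus. A reduction only beside the ventricle would mean validating local delivery first.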